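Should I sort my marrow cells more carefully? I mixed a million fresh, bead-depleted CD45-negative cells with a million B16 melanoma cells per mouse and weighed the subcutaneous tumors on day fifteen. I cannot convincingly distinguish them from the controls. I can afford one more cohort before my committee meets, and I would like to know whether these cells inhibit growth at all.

Try tenfold fewer stromal cells before sorting. Their effect can shrink as you add more, from obvious at 1:10 (stroma to tumor), to barely visible at your 1:1, to nothing at 2:1. Simple CD45 depletion should be enough.

Keep your million melanoma cells and compare 100,000 stromal cells against none, using about twelve mice per arm. Not every lab sees suppression, so check the pattern yourself by running 1:1 and 2:1 alongside. Treat any success as provisional until repeated, and tell your committee that the current null applies only to 1:1.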